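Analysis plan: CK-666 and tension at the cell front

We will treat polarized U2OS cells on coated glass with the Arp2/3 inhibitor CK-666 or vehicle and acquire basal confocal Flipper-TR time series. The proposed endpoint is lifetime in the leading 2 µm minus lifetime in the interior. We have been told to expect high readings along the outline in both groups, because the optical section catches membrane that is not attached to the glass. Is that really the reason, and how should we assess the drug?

That explanation is possible but has not been demonstrated. Upper membrane on glass reads roughly a quarter of a nanosecond above basal membrane, yet the rim could also reflect local packing or tension, in which case omitting it loses real signal. Either way, the outer 1–2 µm stays high without protrusion, so the proposed endpoint could suggest a surviving gradient even if CK-666 removed it.

We will instead examine the decline that extends over 10 µm behind the front. In each group, edges will be divided into protruding and retracting at 0.2 µm/min, and photon-weighted lifetime will be plotted against depth into the cell.

If the rim is shared and the decline continues only behind protrusions, we will try a straight-line fit at depths of 2.5–11 µm, refining the limits from the curves. If it continues behind both edge types, we will try an actin-arrested reference. Stalled cells will be profiled from their former front. We will judge the drug by the change in slope beyond the rim relative to vehicle, and report rim lifetime separately.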